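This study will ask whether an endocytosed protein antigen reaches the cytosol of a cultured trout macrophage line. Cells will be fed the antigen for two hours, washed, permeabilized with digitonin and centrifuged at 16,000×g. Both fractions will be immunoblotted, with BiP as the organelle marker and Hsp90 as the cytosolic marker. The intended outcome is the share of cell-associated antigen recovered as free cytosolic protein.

In digitonin-permeabilized mammalian cells, this supernatant can retain small, cargo-bearing membranes despite showing no BiP. That is a risk to check in trout cells, so the uncleared signal will count only as an upper bound on free antigen extracted.

We will respin the supernatant at 100,000×g for 30 minutes at 4°C and blot equal cell equivalents of all fractions, adding ERGIC-53 with an antibody verified in trout. If antigen stays soluble while ERGIC-53 clears, one spin will suffice for this condition. If appreciable antigen pellets, we will score only the cleared supernatant.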